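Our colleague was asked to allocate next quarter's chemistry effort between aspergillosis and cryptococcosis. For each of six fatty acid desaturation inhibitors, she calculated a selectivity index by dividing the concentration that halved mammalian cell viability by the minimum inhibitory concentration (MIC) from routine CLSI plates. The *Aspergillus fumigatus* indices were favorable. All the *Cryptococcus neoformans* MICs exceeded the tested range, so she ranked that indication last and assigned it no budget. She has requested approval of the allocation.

The allocation should wait, because the cryptococcal indices may have misleading denominators. CLSI plates are incubated in ambient air, which has less than a hundredth of the CO2 found in tissue. *C. neoformans* changes its membranes at tissue levels, and an inhibitor of this pathway can go from apparently inert to about as potent as it is against *Aspergillus*. Any overestimate of the MIC shrinks the selectivity index by the same factor. More repeats in air would only reproduce that error.

The necessary revision is to measure the MICs side by side in air and 5% CO2.

1. Dilute each compound twofold across duplicate plates, covering 0.125–64 µg/mL where soluble. Use RPMI 1640 containing 165 mM MOPS at pH 7, with neither serum nor Tween 80. Add fluconazole rows to gauge the CO2 response.
2. Use a single suspension of each isolate to reach 1,000 cells/mL in a final 200 µL, and fit gas-permeable membranes.
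3. Place one set in each atmosphere for 72 hours, with both incubators verified at 35°C.
4. Reject plates with drifting pH or weak drug-free growth. Score complete visual inhibition against the controls incubated alongside them.
5. Compute the air MIC divided by the CO2 MIC for every isolate, treating off-scale air results as giving lower bounds. Accept shifts that reach fourfold on repetition.
6. Recalculate the indices and present both sets, labeled by atmosphere.

Cryptococcosis should remain a candidate for funding if the CO2 MICs come close to those for *A. fumigatus*. If the compounds fail under both conditions, her allocation stands.

For active compounds, an oleic acid checkerboard in CO2 is a useful next step. Restored growth supports the proposed pathway, although it neither identifies the target nor disqualifies the compound.

The evidence for this inhibitor class is narrow, so all six need measuring. Even a good revised index would not establish efficacy against infection.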